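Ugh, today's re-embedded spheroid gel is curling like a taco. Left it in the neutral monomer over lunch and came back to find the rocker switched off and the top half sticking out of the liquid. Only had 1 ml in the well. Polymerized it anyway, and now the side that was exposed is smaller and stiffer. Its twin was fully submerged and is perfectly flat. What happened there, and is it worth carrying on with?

The exposed half almost certainly dried and shrank, concentrating the monomer so that it set as a denser gel. That mismatch makes it curl, and the flat twin clears the recipe. Oxygen inhibition would have left it softer instead.

I'd carry on with the twin and drop this one from any measurements. The unevenness is now polymerized in, so soaking or flattening won't undo it. If the spheroid is precious, there is one rescue worth trying:

1. Find the spheroid under low magnification, with a little DAPI if needed. If it lies in the stiff half or on the boundary, start again.
2. If it is well inside the submerged half, cut away the stiff part and the transition zone with a razor.
3. Rest the piece in water for 20 to 30 minutes. If it lies flat and the nuclei look like the twin's, continue, but measure its own expansion factor and keep it for qualitative images.

Next time, trim the gel first and use enough monomer to cover it by a few millimeters even with the rocker stopped at a tilt, usually 3 to 5 ml in a lidded six-well plate. If a gel gets stranded again before setting, return it to water until evenly swollen, then repeat the soak in fresh, cold monomer.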